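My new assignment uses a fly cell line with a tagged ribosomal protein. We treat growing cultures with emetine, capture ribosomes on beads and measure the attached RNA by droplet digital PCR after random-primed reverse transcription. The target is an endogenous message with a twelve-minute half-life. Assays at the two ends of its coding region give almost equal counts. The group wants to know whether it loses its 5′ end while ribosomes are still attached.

Normally I would read equal counts as evidence against decay on ribosomes, but ongoing transcription keeps supplying intact molecules that score in both assays. With F intact copies and D fragments lacking the 5′ end, the 3′/5′ ratio is 1 + D/F. A large F hides D, just as on a blot.

I need to let F fall while existing messages are still entering decay. I will give actinomycin D at 5 µg/mL for twelve minutes, add emetine to 100 µg/mL without washing, and harvest for capture ten minutes later. That single half-life costs about half the intact RNA, whereas four would leave only about 6%.

The evidence for enrichment is limited and comes from gradients, so I will also try six minutes and emetine alone, choosing the best ratio with adequate counts. Intact synthetic RNA will calibrate the two assays, and a gradient will check that actinomycin D leaves polysomes unchanged. A reproducible 3′ excess would support ribosome-bound intermediates, but would not measure their normal abundance.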